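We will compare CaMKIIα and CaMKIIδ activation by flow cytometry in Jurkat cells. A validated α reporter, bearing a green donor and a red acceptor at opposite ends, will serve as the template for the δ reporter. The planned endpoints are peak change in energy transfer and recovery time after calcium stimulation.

Before analysing responses, we will size the δ reporter beside singly tagged δ by size-exclusion chromatography of Jurkat extracts, marking full complexes with GFP-CaMKIIα. Tag blots of supernatant and pellet will reveal cleavage and losses.

In cleared HEK293 lysate, the related Green Camui sensor is full size on α but substantially undersized in a large fraction on β. Should our δ reporter share that behaviour, lost subunit contacts might alter recovery, and cytometry would not reveal why. We will calibrate and compare endpoints only after reporter and reference prove intact and full size.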